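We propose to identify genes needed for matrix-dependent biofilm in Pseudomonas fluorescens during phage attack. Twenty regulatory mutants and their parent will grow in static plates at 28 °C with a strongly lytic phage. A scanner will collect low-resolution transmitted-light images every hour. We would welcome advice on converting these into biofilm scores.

Review: These images show shape but not substance, and under those conditions unrelated objects get counted as the target. Histologists meet this in bone grafts, where apparent fat cells can be empty pockets, probably of residual gel.

Your mimic could be cells clumped after lysis. Matrix-deficient Vibrio cholerae can form large aggregates that wild type lacks. If your species does too, the mutants you seek could score as normal.

Please test this with a matrix-null strain, deleting every redundant matrix system, grown with and without phage throughout. Calibrate segmentation to exclude whatever it forms. If its aggregates are larger than mature parental colonies, impose one upper area limit on all wells. Otherwise, label matrix directly. Confirm each hit with a matrix stain or reporter.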